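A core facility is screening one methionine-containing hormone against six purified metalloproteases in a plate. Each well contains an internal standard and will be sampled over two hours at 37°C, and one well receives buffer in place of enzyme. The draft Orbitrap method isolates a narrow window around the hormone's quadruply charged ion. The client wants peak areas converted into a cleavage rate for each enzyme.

A rate taken from that single window could credit an enzyme with cutting a hormone it never cleaved. To see why, consider the two ways a molecule can leave the window. It can be hydrolyzed, or it can gain oxygen, usually on methionine, with its backbone whole.

Let U(t) be the amount uncleaved and f(t) the oxidized share of that amount. The window sees only U(t)[1 − f(t)], which gives:

Apparent survival = [U(t)/U(0)] × [1 − f(t)]/[1 − f(0)]

Since f can approach one half in two hours, even a constant U can yield a convincing decay. Dividing by the buffer well cancels the extra factor only if both wells oxidize equally. Oxidation may depend on the enzyme preparation, for reasons that are not established, so measure it in every sample. Adding the oxidized amount, U(t)f(t), recovers U(t) directly.

1. Draw time zero before adding enzyme, and stop each aliquot with an equal volume of 0.5 M EDTA. Give each enzyme a known substrate in parallel.
2. Acquire full scans of the earliest and latest samples, looking for fragments and oxidized hormone.
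3. Record each full-length form at m/z = (M + 15.999n + 1.007z)/z, checking n = 0, 1 and 2 oxygens, or more if indicated. With resolved isotopes, use monoisotopic M to locate each cluster. Keep the charges z and the isotope peaks consistent.
4. Integrate each form where it elutes, usually earlier for sulfoxides.
5. Calculate R = summed full-length areas/internal standard area. Then U(t)/U(0) = R(t)/R(0). Report f separately.
6. This equality assumes similar signals per mole. If R drifts as f rises, calibrate with deliberately oxidized hormone and divide each area by its relative response.

Fit a rate where R falls and fragments grow. Loss without fragments calls for checking adsorption or other modifications. Constant R without fragments supports resistance, provided the known substrate was cut.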